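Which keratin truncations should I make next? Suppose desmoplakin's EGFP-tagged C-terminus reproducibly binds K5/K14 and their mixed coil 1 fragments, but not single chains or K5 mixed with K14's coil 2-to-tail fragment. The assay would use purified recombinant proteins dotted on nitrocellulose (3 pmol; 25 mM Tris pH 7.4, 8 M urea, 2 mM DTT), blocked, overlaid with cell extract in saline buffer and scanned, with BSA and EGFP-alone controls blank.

The pattern suggests that desmoplakin recognises a surface formed when K5 and K14 pair through coil 1. The first question is whether proteins spotted in 8 M urea could present such a surface. K5 and K14 form unusually stable heterodimers that tolerate concentrated urea, and the urea washes away before the extract is added in saline. Desmoplakin therefore never meets the denaturant. Nonspecific sticking to unfolded keratin would also be expected to light up the single chains, which are negative.

A second concern is that K5 and the K14 coil 2-to-tail fragment might pair poorly, or that the fragment might be poorly retained. That limits what this negative says about coil 2, and a secondary contact there remains possible. It does not change the next step, because the positive coil 1 mixture already shows that this region is sufficient.

The same concern grows as fragments shrink. Coil 1A is only about 35 residues long and could lose signal simply by failing to pair or stay on nitrocellulose. Coil 1B, at about 100 residues, is more likely to behave well alone. Nested deletions will therefore be easier to interpret than a collection of short peptides.

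The next truncations should subdivide coil 1 in matched K5 and K14 pairs. If the present fragments retain head sequence, remove that first. Then make 1B alone and 1A with linker L1 and the start of 1B, followed by deletions of two or three heptads at a time from either end of the smallest positive pair. Test each against both its matched partner and the intact partner coil 1, keeping the original mixture as the positive control. Before treating a loss of signal as a binding boundary, confirm membrane retention by protein staining and pairing by crosslinking or native electrophoresis.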